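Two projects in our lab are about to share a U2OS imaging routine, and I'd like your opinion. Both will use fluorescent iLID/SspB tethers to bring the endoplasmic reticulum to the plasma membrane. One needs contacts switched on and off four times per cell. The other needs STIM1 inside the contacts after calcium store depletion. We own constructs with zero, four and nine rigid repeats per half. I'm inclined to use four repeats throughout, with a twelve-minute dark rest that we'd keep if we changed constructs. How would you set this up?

I would give the projects different tethers. In U2OS cells, lengthening the rigid spacer makes contacts appear faster and grow larger, but they also break up more slowly, and more area remains at the close of recording. A rest chosen for one construct can therefore be too short for another with the same light switch.

Use zero repeats for cycling, because recovery is quickest and most complete. Its half-time is still several minutes after dim light, so twelve minutes is no guarantee of a reset. Use nine repeats for STIM1 and accept the slower release. Once stores are depleted, STIM1 overlaps those contacts extensively, whereas shorter spacers keep it partly or largely out.

Before the projects share any timing, do the following.

1. Measure membrane fluorescence in every cell before illumination. The longer constructs might engage more tethers over a wider area, or might simply be more abundant at the membranes, so you need a measure of expression.
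2. Give zero- and nine-repeat cells one identical pulse. Follow recovery at wavelengths that do not activate iLID, for at least five half-times of the slower construct.
3. Extract contact area fraction, A, from the plasma membrane channel. Top-hat filtering followed by Otsu thresholding and morphological refinement works.
4. Fit A(t) = P + (A_peak − P)exp(−kt), letting the plateau P float. Report ln2/k as the half-time and (P − A₀)/(A_peak − A₀) as the residual fraction, with A₀ the starting value. Raw plateaus can mislead when peaks differ.
5. Compare both results across all cells and, most importantly, among cells that began equally bright.

Should the constructs agree in both comparisons, share a rest period. Should they agree only after matching, hold expression within that range. If they still differ, save two routines with separately calibrated rests, and deliver each new pulse only after contact area has returned to baseline.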